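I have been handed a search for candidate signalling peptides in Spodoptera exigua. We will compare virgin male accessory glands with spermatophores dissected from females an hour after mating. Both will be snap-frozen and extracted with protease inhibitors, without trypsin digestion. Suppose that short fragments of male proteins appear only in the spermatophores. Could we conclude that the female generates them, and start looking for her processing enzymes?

The first objection would be breakdown in the tube, but both samples get the same freezing and inhibitors, making that an unlikely explanation.

My difficulty is that we would be inferring who caused a change from where we found it. When material passes between individuals, it meets the recipient, but its own components also mix and have time to react. A before-and-after comparison cannot separate these influences. Our gland sample lacks both the female and the assembled ejaculate, so the fragments could have come from his other organs or formed during or after transfer. We could spend months screening her enzymes for something that he does himself.

I need a finished spermatophore with minimal female exposure, and this species provides one. A male whose mate is removed five minutes into copulation completes it anyway. At least one accessory gland protein is still cleaved in it, pointing to a male protease, though that says nothing certain about our peptides.

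I will add males gently separated at five minutes, collect their complete spermatophores, and compare these with natural ones frozen at matched times from coupling. Virgin tracts of both sexes will serve as references, since brief contact could leave traces. Fragments present in the external specimens would point to male processing. Only those confined to natural specimens will go forward as candidates for female involvement.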